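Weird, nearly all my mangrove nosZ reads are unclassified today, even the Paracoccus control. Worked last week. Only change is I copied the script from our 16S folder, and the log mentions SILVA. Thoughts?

The copied script is almost certainly classifying your reads against SILVA. That is a ribosomal RNA database with no nosZ references, so even a perfect Paracoccus read has nothing to match. Your raw data should be fine.

The cleanest fix is to rerun last week's script on today's raw reads, into a fresh output folder so that no cached files get reused. If you need the new script, point it at last week's nosZ reference and matching taxonomy file, or the trained nosZ classifier if you use QIIME 2. Try the Paracoccus control alone first, which should take only minutes and come back as Paracoccus.

Run a diff on the two scripts too, because other 16S settings may have come along. Primer trimming needs your nosZ primers, and truncation lengths and size filters must suit your amplicon, with enough overlap left if you merge pairs. Any SILVA alignment, reference-based chimera check or filter that removes non-bacterial assignments needs replacing or dropping. Restore your nosZ clustering threshold and any translation or frameshift check as well. Comparing read counts at each step with last week's will expose anything still discarding good sequences.

If the control remains unclassified, run a few of its most abundant sequences through BLASTx. Hits to nitrous oxide reductase mean the trouble is still in the classification, so check read orientation and that the reference and taxonomy IDs match. Unrelated hits point to a sample mix-up or off-target amplification. If you can't recover last week's database, build one from curated nosZ sequences covering the clade your primers target.

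Once the control works, expect some mangrove reads to stay unclassified at genus level, since many sediment nosZ lineages have no close cultured relatives. To prevent a repeat, keep the primers and database path in a separate config file for each gene, and have the script stop if the control fails to classify.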